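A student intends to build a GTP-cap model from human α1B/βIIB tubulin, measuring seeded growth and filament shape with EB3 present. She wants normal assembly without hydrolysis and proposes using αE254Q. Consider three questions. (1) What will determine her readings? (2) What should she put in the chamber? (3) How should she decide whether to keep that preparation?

(1) Speed and shape arise from subunits joining the lattice, so they reflect the mutation's own effects. With βIII, αE254Q outpaces wild type in growth and nucleation and curves more with EB3.

(2) She should begin with 20% αE254Q and 80% αE254N, which restores normal assembly with βIII.

(3) She should compare it against α1B/βIIB wild type, both at 10 µM tubulin with 40 nM fluorescent EB3. Fast or curved growth means trying less Q, and slow growth or segmented decoration means trying more. A match with uniform decoration means keeping it.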